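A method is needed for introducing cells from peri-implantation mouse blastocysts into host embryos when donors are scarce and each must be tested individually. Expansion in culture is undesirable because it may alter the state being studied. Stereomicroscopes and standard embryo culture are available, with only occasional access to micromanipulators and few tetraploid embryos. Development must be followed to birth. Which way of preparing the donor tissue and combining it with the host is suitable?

I would aggregate each intact ICM straight away with one diploid 8-cell embryo, with its primitive endoderm facing the host. This needs no expansion or micromanipulator, and diploid hosts support birth even when the donor contributes little. By E4.5 the endoderm is an epithelium, and if it faces outward it stays where trophectoderm should be, giving embryos that implant but fail to reach term. Orienting needs a fluorescence stereomicroscope and a reporter such as Pdgfra-H2B-GFP, since morphology may not be reliable.

1. Keep each donor in its own numbered drop. For immunosurgery, use about 30 minutes in anti-mouse serum, three washes and 15 to 30 minutes in complement at 37 °C, with both reagents titrated beforehand. Pipette off the lysed trophectoderm and save it if you need a genotype.

2. Denude E2.5 hosts of a different coat colour in acid Tyrode's. In M2 with 300 µg/ml phytohaemagglutinin, nudge the endoderm against the blastomeres until it sticks. Rinse and place in a depression well in KSOM under oil.

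3. If you cannot orient, try clumps, as single cells are easily lost. Give the ICM about 10 minutes in calcium-free and magnesium-free medium, then pipette it gently into clumps of roughly four to eight cells, adding brief trypsin only if necessary. Sandwich each between two hosts, making several aggregates per donor, since some clumps will be mostly endoderm.

4. Check contact and orientation after an hour, culture for 24 to 30 hours and record whether the donor cells are inside. Cavitation alone does not show success.

5. Transfer six to eight embryos per horn to 2.5-day pseudopregnant females. Use one recipient per donor unless markers distinguish them, making up numbers with carrier embryos.

6. Score pups by pigmentation and tissue PCR. Endoderm contribution needs a yolk sac sample, so collect by caesarean if that matters.

Practise on ordinary donors of the same age first, since freshly flushed E4.5 ICMs may behave differently from those of blastocysts cultured to that stage. Include E3.5 ICMs as positive controls, which can be aggregated intact without orienting. Save your micromanipulator sessions for blastocyst injection, the better method if enclosure stays poor and the necessary check before concluding that a stage has lost potency. Reserve tetraploid hosts for asking whether donors can make an entire fetus.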